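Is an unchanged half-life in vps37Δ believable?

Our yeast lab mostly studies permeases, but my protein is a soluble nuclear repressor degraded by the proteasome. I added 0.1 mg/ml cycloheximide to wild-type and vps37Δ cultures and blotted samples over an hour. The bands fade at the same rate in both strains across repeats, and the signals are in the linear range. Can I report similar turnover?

Rejecting this result because it combines cycloheximide with an ESCRT mutant would waste a sound experiment. That combination misleads for Fur4, where the drug stops endocytosed permease from returning to the surface and makes clearance look normal. Your repressor is soluble and nuclear, so it has no such return trip to lose.

Go ahead with the standard analysis. Normalize each band to a loading control and to time zero, fit its natural logarithm against time, and calculate half-life as ln(2) divided by the magnitude of the slope. Report both estimates with confidence intervals.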